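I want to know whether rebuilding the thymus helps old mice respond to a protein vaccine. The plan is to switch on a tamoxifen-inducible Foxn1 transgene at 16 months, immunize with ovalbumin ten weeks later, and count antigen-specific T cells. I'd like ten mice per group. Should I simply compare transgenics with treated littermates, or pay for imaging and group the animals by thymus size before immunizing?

My question is about having a rebuilt thymus, and genotype only stands in for that if nearly every carrier regrows. It is a poor stand-in with β5t-driven Myc. After a two-week doxycycline pulse in aging mice, about a third regrow, and the rest keep small thymi despite similar reporter labeling. Pooling them dilutes the responders' benefit. My transgene, inducer and age are different, so I can't borrow that fraction, but I should check for the same split.

First I need an unimmunized pilot of induced transgenics and tamoxifen-treated littermates. At ten weeks I'll scan the upper thymus by ultrasound, at 40 MHz and 6–8 mm depth, then count thymic cells and check induction in the epithelium. Small, poorly induced thymi would send me back to the dosing. Small thymi induced as well as the large ones would mean that an induction marker can't sort my mice.

Next I'll plot scan volume against cell count. I'll provisionally call a thymus enlarged above 1.5 times the mean aged-control count, choose the matching volume, and see how many mice that cutoff misclassifies.

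The pilot also sets my numbers. I need at least ten divided by the fraction that regrows, so twenty transgenics if half respond and thirty if a third do.

If there is a split, I'll scan before immunizing, so the groups reflect the thymus each mouse had when it met the antigen. Enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls will each be analyzed separately. My report must say that regrowth wasn't randomized, since whatever permits it might also improve vaccine responses.

I'll budget for imaging and book the pilot. If nearly all the transgenics regrow, I'll cancel the later scans and use genotype. Otherwise I'll sort by size.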